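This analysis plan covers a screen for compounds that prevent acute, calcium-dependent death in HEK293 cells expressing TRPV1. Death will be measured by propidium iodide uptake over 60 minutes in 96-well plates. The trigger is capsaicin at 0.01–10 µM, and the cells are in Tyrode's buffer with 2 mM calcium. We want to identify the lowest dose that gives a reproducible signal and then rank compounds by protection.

Calcium will be present throughout. Withholding it for the first 10 minutes is useful when the trigger is farnesyl pyrophosphate, which can precipitate in calcium-containing buffer and probably becomes less available to cells. Capsaicin has no pyrophosphate group, is essentially uncharged at this pH, and does not precipitate with calcium at these doses. We will therefore add it directly to cells in Tyrode's buffer, divide each trace by its baseline, and select the lowest reproducible dose. Compounds will be ranked against vehicle controls at that dose.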